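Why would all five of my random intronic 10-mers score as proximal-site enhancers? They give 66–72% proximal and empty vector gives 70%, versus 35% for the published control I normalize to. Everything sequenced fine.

Your published control is probably suppressing the proximal site, and your 10-mers look neutral. At 66–72% proximal, they only score as enhancers because you are dividing by 35%. Five unrelated sequences agreeing with the empty vector is good evidence that your baseline is about 70%.

There are a few likely reasons for the control's behavior:

- It may contain an intronic element. Published "neutral" inserts may have been screened only against exonic enhancers and silencers. Intronic motifs are short and numerous, and between competing sites they tend to suppress the proximal one. Scan the insert and its cloning junctions against both kinds, including all members of each motif family. Activity also depends on cells and context, and a clean scan doesn't exclude it, so test a few scrambled versions if you need to know.
- It may be a silencer included as a positive control. Check its description and reported value in the paper, since 35% could be exactly right.
- If it came as a finished plasmid, its backbone or insert position may differ. Compare whole-plasmid sequences, and reclone it into your vector if so.

Reanalyze the data you have as percentage-point changes from the mean of the five random inserts, with empty vector and the published control shown alongside. Any candidates already scored against the 35% control need rescoring too, as those that matched it may be real silencers.

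In future runs, carry all five random inserts as negatives, screened the same way and ideally topped up to six to nine. Use the spread among them across three independent transfections to set your hit threshold. If the published control reproduces, keep it as a silencer positive and report the reclassification.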